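A transwell assay is meant to measure motility by counting cells that pass through a porous filter. With heavy seeding, a more motile line can deliver fewer cells, probably because it also adheres to itself and remains in clumps above the pores.

The ALPS index is meant to measure water diffusion beside brain vessels. Nerve fibres running in the same direction raise it too, so people with more such fibres receive higher values. Both methods can order groups by a property that nobody set out to compare.

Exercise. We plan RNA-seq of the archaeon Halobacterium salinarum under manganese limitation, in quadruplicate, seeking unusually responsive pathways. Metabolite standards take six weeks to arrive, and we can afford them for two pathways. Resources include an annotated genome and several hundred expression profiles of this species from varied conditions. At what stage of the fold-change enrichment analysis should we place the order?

Solution. The purchase depends on a ranking, and the uninvited property in this one is each gene's variability across conditions, its transcriptional plasticity. High plasticity can lift a pathway as fibres lift the index, and tight control can depress one as clumping seems to depress cell counts. Bacterial enrichment consequently favours variable pathways and misses constrained ones. If this archaeon behaves similarly, which needs checking, an early order could spend the budget on routine responders.

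Order after that check and any correction. While the cultures grow, estimate plasticity from the existing profiles as the standard deviation of log expression, adjusted for the mean. When results arrive, test for a positive Spearman correlation with absolute log fold change. If one appears, regress plasticity out, since excluding variable genes, as imagers exclude crossings, would discard real responses. Use log-log LOESS on significant genes in each direction, confirm that the trend has gone, and compare enrichment before and after. Then buy standards for the two strongest adjusted pathways.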